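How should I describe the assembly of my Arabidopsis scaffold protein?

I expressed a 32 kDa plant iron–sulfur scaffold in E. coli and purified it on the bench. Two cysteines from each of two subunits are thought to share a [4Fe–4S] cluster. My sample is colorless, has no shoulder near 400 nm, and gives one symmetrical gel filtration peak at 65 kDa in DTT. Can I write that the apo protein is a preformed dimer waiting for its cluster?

Best answer: Not yet. Zinc picked up during expression or purification could join those four cysteines without adding color. DTT rules out disulfides but can leave that bridge intact, so an apo monomer could purify entirely as a dimer. You need three tests.

First, and most importantly, incubate the protein overnight at room temperature in 100 mM dipicolinic acid and 25 mM MOPS, pH 7.0. A quick EDTA wash may not suffice. Run treated and untreated samples at equal concentrations on one calibrated column in degassed, reducing buffer. A shift toward 32 kDa implicates metal.

Second, change the bridging cysteines to alanine and confirm folding by circular dichroism. Look for a monomer with or without chelator.

Third, remove the chelator and reconstitute anaerobically overnight with 5 mM DTT and up to twelvefold excess ferric chloride and sodium sulfide, then desalt. Look for colored dimer from the wild type only, and expect incomplete conversion.

If all three agree, write that cluster binding dimerizes a monomer. If the dimer survives mutation and verified metal removal, your sentence is probably right.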